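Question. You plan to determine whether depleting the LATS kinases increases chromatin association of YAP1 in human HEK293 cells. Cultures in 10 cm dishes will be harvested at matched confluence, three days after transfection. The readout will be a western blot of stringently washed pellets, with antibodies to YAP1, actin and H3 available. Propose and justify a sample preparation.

Model answer. Cell density is the familiar confounder for YAP1, but matching confluence deals with it.

The harder problem is that a reversible association must persist through isolation. Washing cannot distinguish contaminants from weakly bound components, so the material recovered may lack something that it had in the cell. A stalled kinase complex captured on beads, for instance, probably loses its bound ADP. It then comes apart with ATP alone, and its regulators seem dispensable.

Here the vulnerable component is YAP1, which is tethered to DNA by other proteins. Its loss would lower the pellet signal and could conceal an increase after depletion, while H3 looked normal. Some laboratories see major washout and others do not, for reasons still unknown.

Ordinary fractionation checked by microscopy would establish a nuclear shift, but retention through stringent washes calls for a cleavable crosslinker applied to intact cells. Rinse off the medium, whose amines consume the reagent, and add 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature. Quench for 15 minutes with 180 µL of 1 M Tris, pH 8.0. Extract in 6 M guanidine buffer, pellet at 15,000 × g, and rinse five times. Sonicate in sample buffer with DTT and heat at 70°C for 10 minutes. Verify actin removal, measure washout with a DSP-free control, and compare with immunofluorescence.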